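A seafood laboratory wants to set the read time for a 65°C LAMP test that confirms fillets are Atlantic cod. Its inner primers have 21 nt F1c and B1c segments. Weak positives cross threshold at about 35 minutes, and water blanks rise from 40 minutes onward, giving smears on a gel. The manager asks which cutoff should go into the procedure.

**What should precede choosing a cutoff?**
Screen shorter inner primers. Five minutes leaves little margin, and shortening the stem-forming segments often speeds positives or suppresses background.

**What should be ordered?**
Trim both F1c and B1c from their 5′ ends to about 17, 15-16, 14 and 12 nt (Tm roughly 57, 52, 47 and 40°C), changing nothing else.

**Which pair should determine the read time?**
The optimum varies between assays, so run all four with replicate positives and blanks for 90 minutes. Take the fastest of the cleanest pairs, validate it, and then set the cutoff.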